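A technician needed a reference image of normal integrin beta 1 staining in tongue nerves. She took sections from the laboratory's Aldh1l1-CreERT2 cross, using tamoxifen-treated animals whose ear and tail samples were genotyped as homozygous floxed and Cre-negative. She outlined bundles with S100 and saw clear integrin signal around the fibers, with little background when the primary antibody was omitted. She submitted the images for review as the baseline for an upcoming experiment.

Most people would simply accept these images as the baseline, and that is correct here. Caution is needed in induced mice that carry Aldh1l1-CreERT2, because deletion can extend to Schwann cells and weaken tongue nerve staining. Her animals did not inherit the recombinase, so tamoxifen cannot trigger that loss. She should keep exposures below saturation, subtract background within the S100 outlines, and record an average for every animal. She can then stain these controls alongside the experimental sections and image them with identical settings.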